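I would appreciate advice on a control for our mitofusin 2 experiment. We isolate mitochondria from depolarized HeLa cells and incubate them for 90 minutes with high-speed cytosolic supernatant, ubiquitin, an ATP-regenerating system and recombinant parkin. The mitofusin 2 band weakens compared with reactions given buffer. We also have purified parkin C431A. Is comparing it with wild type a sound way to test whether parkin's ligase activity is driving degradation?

Yes, use C431A. A catalytic mutant becomes ambiguous when parkin could also be lowering the target by repressing its gene, because the mutation may disable both activities. In intact cells, that is a reason to export active parkin from the nucleus. Your reactions contain isolated mitochondria and cytosol, so the nuclear gene for mitofusin 2 is not being transcribed. There is no repression for the mutant to lose.

1. Split one mitochondrial preparation among buffer, wild-type and C431A reactions, using the same batch of cytosol. This keeps the starting substrate and PINK1 levels equal.
2. Add equal amounts of the two parkin proteins, after checking that both are soluble and similarly pure.
3. Sample at 0, 30, 60 and 90 minutes. Quench whole reaction aliquots in sample buffer, so that protein released from the membrane is not mistaken for protein destroyed.
4. Blot for mitofusin 2 and parkin within the linear detection range. Normalize to a matrix protein such as HSP60, then to time zero. Keep the upper part of the membrane, since ubiquitinated mitofusin runs above the main band.
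5. Compare the time courses across independent preparations. If wild type accelerates the loss while C431A follows buffer, conclude that the loss depends on ligase activity.
6. Run parallel reactions with MG132 or its vehicle. The main band can fade simply because ubiquitin shifts it upward, so also treat an unquenched, detergent-solubilized aliquot with a broad deubiquitinase such as USP2 to collapse the ladder. A fall in total mitofusin 2 that MG132 prevents supports proteasomal degradation. Full recovery on collapsing the ladder indicates ubiquitination without appreciable degradation.

You need no further parkin construct. State the conclusion for this cell-free system, and read the mutant as a standard ligase-dead control.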